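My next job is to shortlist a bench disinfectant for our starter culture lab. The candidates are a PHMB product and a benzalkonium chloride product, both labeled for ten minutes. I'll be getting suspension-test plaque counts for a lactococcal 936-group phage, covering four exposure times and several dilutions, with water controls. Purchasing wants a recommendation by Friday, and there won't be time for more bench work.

A quick ranking from the emptiest ten-minute plates could favor PHMB for kill it hasn't achieved. Its titers can fall and recover over time, or disagree between dilutions, with plenty of phage surviving even above label strength. Benzalkonium chloride counts are consistent in this system, so I can use log₁₀(control titer ÷ treated titer) for that candidate.

For a PHMB log reduction, I'd need both consistent titers and evidence that phage added to neutralized product plates as well as phage added to water. I can't run that check by Friday, so I'll list survivors without a kill figure.

I'll convert each plate to its own titer and take the highest well-supported value at ten minutes or later as the least that survived. Later samples count, since anything infectious then had also survived ten minutes.

That floor is enough to eliminate a product. If it is clearly above 0.01% of the water control, I'll reject PHMB at that dose and time for missing Europe's four-log requirement. Otherwise, I'll hold it for the neutralization check. I'll shortlist benzalkonium chloride if it reaches four logs.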